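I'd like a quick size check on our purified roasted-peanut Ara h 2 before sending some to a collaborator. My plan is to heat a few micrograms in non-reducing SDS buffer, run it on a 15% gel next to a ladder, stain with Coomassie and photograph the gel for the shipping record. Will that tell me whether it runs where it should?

Coomassie bands form when dye binds protein in the gel, with no need for an epitope to be recognized. Non-reduced Ara h 2 from roasted peanuts stains this way at its expected size. Omitting DTT becomes a problem when that protein is blotted with monoclonal 1C4, which misses it while still detecting a recombinant control. Your check involves no antibody, so reductant is unnecessary. Use the buffer you have, stain the gel, and read the size against your ladder.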